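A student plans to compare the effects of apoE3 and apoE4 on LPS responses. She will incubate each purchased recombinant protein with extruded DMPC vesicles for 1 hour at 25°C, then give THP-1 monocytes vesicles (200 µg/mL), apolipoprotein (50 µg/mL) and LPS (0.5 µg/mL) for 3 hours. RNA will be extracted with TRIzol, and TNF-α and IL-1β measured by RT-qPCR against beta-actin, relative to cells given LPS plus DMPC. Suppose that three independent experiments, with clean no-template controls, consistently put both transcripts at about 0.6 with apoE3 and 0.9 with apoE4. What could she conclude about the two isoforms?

Could the added materials shift these transcripts independently of the LPS response? DMPC is also in the reference, so its own effect is accounted for. Unstimulated expression is small beside LPS-induced expression, so lowering that baseline couldn't explain a 40% fall. Endotoxin in purchased protein, at a typical limit of 1 EU/µg, would add roughly 5 ng/mL to a strong 500 ng/mL stimulus, and ordinary diluted protein buffer is unlikely to separate the isoforms. She can reasonably conclude that, under these conditions, apoE3 dampens LPS-induced TNF-α and IL-1β mRNA more than apoE4 does, by about 40% compared with about 10%.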